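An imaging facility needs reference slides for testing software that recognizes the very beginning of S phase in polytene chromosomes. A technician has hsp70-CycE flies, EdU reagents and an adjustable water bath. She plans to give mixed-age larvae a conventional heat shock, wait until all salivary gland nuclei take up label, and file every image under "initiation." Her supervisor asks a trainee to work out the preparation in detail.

Set the bath to 35 °C for the 30-minute pulse, because this choice does most to make the slides uniform.

**1. Why would the conventional 37 °C spoil the reference set?**

It makes nuclei begin later and over a longer period, probably through variable recovery from halted transcription. By the time all incorporate EdU, many are past initiation and would be misfiled. The milder pulse brings them in over some 20 minutes.

**2. Which animals should she use, and when should she label them?**

She needs larvae just short of pupation, in which little natural replication remains. They should recover at room temperature for 70–90 minutes before dissection. The glands then receive 4 µM EdU in PBS for 7–10 minutes, followed immediately by fixative.

**3. How can she tell that the images deserve their name?**

The timing has limited support across stocks, so she should inspect ten-minute steps between 60 and 100 minutes against matched, unheated animals. The earliest nuclei have a few dozen bright spots in loose chromatin, with compact bands unlabeled.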